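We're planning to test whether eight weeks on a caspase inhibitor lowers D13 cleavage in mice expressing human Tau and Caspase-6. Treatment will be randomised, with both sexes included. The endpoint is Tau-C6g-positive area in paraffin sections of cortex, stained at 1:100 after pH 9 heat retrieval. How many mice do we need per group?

Your calculation would assume that stained area measures the molecule you hope to reduce. When an antibody also binds something else, extra animals only measure the mixture more precisely.

Used this way, Tau-C6g stains mouse brain that lacks its epitope. The unidentified target might supply your entire signal, so an effective inhibitor could look useless at any group size.

That stain isn't evidence of D13 cleavage, so pilot a denaturing blot before choosing numbers. Load 20 µg of lysate from untreated transgenic and wild-type brains. For reference, digest 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. If transgenics give a Tau-sized band that wild types and undigested Tau don't, use its variation between mice to size the groups. If they don't, cleavage remains possible, as Tau-C6g can miss the brain-derived fragment, but you'll need another endpoint before dosing.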